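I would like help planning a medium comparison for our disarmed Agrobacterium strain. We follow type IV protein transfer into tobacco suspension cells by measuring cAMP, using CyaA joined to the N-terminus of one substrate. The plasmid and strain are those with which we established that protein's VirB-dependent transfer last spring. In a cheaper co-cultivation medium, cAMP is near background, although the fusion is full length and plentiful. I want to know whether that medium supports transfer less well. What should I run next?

Run a direct comparison of the media with your present plasmid. A well-expressed but silent fusion would call for moving CyaA to the other end if the protein were untested, or if its design had been borrowed from a relative, because placement alone can prevent delivery. You have already shown secretion-dependent transfer of this exact fusion from this strain, so one orientation is enough.

1. Test the usual and cheaper media on the same day, with one batch of tobacco cells, equal inocula and matched sampling times.
2. In each medium, include the secretion mutant, CyaA alone and plant cells without bacteria, since background may shift with the medium.
3. Check fusion levels and the viability of both partners, because unhealthy cells could also lower cAMP.
4. Normalise cAMP to total protein, subtract the matching background, and compare media across at least three independent cultures.

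If the usual medium gives its normal signal while the cheaper one stays low, with comparable expression and viability, read that as poorer transfer under those conditions and keep your usual medium.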